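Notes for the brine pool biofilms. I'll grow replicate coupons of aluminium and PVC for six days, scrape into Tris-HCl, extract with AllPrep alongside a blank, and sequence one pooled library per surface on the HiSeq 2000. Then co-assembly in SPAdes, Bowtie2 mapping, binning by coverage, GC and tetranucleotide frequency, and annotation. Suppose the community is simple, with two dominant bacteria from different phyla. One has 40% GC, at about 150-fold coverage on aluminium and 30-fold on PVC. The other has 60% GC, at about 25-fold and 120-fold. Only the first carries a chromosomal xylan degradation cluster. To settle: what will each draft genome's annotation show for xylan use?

The obvious expectation is that the 40% GC genome will be annotated with the xylan cluster and the 60% GC genome will not.

That could fail if the cluster were lost in assembly or placed in the wrong bin. Carbohydrate degradation clusters are sometimes acquired horizontally and can differ in composition from their host, and two pooled libraries give me only two coverage values per contig. For that to matter, the cluster would have to sit on a short, separate contig, and the organisms would need similar coverage profiles.

Here they could hardly be easier to separate. The first is five times deeper on aluminium than on PVC, while the second is nearly five times deeper on PVC. A chromosomal cluster will follow its host's coverage whatever its composition. The genomes also differ by 20 percentage points in GC, and different phyla share too little near-identical sequence for much chimeric assembly or cross-mapping. Combined depths of about 180-fold and 145-fold are ample, so the cluster will probably lie on a long contig with its ordinary chromosomal neighbours.

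The expectation holds. The 40% GC draft should show the cluster, with genes such as endoxylanases, beta-xylosidases and associated transporters. The 60% GC draft should lack it, though it may have scattered glycoside hydrolases. I will record the genetic potential for xylan degradation in the organism that dominates on aluminium.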